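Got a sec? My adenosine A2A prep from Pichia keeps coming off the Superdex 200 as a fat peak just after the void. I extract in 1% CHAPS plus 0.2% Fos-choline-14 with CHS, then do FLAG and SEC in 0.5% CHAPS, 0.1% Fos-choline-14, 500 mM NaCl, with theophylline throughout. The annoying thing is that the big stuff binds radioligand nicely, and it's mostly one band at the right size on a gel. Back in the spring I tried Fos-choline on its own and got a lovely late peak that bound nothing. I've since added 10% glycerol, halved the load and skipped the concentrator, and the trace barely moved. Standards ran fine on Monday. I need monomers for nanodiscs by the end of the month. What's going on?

My bet is too much CHAPS. Fos-choline alone disperses A2A but inactivates it, while a fivefold excess of CHAPS preserves binding but probably leaves it clustered with lipid. Fos-choline supplies the micelles, so CHAPS can stay well below its CMC.

1. Re-extract fresh membranes at 2 mg/mL protein in 0.25% Fos-choline-14/0.1% CHAPS, then purify in 0.1% of each, keeping your CHS, salt, glycerol and theophylline. A2A may need a different balance, so if monomers bind poorly, hold Fos-choline constant and raise CHAPS only as needed.
2. In parallel, try 1% DDM/0.2% CHS, dropping to 0.05%/0.01% (expect monomer around 12 to 13 mL on a 10/300), or 1% LMNG/0.1% CHS, dropping to 0.01%/0.001%. Compare by small-scale SEC and monomer binding per milligram, removing theophylline before assaying.
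3. If all stay large, check a nonreducing gel for disulfide-linked oligomers. If present, add 2 mg/mL iodoacetamide before extraction.

Existing material may disperse if washed slowly into DDM/CHS on FLAG resin. If time gets tight, reconstitute straight from the DDM/CHS FLAG eluate with excess MSP and lipid to favour one receptor per disc, then run SEC.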